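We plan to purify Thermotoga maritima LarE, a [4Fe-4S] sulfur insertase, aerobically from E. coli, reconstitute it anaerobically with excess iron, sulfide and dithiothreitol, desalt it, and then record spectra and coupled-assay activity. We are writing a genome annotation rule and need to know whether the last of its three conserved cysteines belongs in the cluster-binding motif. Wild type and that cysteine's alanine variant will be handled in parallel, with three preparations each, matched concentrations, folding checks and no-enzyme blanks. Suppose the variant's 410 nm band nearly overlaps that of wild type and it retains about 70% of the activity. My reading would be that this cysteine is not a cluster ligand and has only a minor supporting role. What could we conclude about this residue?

Let's see what those results would rule out. Parallel preparations, matched concentrations and folding checks make a handling artefact unlikely, and the blanks cover enzyme-independent signal. So I'd accept that the variant can carry a cluster and support catalysis after reconstitution. Does that require the missing cysteine to be a non-ligand?

The 410 nm band is broad sulfur-to-iron charge transfer. It tells us roughly how much cluster is present, but hardly distinguishes a cysteine thiolate from a small-molecule thiolate. If all three cysteines normally bind the cluster, the variant still has two anchors, and alanine leaves space where the third was. Then we offer it excess iron, sulfide and dithiothreitol. Both dithiothreitol and hydrosulfide can coordinate iron, so these are good conditions for filling that vacancy.

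Wouldn't desalting undo that? It removes free reagent, but a coordinated ligand can travel with the protein, and we only need one per cluster. Suppose we had 50 µM protein and a few millimolar dithiothreitol. That would be tens of times more than needed. A sturdy thermophilic fold, kept anaerobic, could well hold the repaired cluster throughout the measurements.

The 70% activity sounds more persuasive, though. But three protein ligands would leave the fourth iron available to handle sulfur, and a substitute ligand on another iron could leave that chemistry largely intact. If the coupling reaction limits the rate, the true difference could also be larger. Even an accurate 70% would fit either a non-ligand or a ligand replaced in the tube, and replication would reproduce either equally well.

And if this cysteine isn't a ligand, what is? We would need a cluster normally held by only two protein residues, or some unidentified third ligand. That's possible, but with three conserved cysteines, the simpler expectation is still that all three bind. Deciding it takes direct evidence about coordination, such as a structure of the cluster-loaded wild type.

So we could conclude that this cysteine is dispensable for cluster assembly and much of the activity under these reconstitution conditions. We couldn't conclude that it is a non-ligand, or that its role in the cell is minor. I'd keep it in the annotation motif, marked as a probable ligand.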